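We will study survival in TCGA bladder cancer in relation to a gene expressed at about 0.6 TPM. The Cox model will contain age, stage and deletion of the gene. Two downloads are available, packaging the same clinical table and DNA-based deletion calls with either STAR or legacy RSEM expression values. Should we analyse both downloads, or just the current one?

A scarce transcript with two processing histories invites caution. When an analytical choice shapes a predictor, an interval calculated under one choice omits the variation between choices. For weak genes, STAR and RSEM can rank patients quite differently and support different survival conclusions, probably because assigning a few reads matters so much.

For that to happen, however, expression must enter the model. Your predictor is a deletion called from DNA, and it is identical in both downloads, as are the covariates and outcomes. A second fit would repeat the same arithmetic, so one download is enough.

1. Take the current download and record its release.
2. Match primary-tumour deletion calls to the clinical records.
3. Fit the planned model and check proportional hazards.
4. Report one hazard ratio for deletion, with its interval.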